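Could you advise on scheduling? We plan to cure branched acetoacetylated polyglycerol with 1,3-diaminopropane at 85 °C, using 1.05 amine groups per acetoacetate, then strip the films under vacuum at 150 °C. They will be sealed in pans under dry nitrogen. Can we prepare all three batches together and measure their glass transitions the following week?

Most people would worry about moisture softening the films while they wait, but dry, sealed pans take care of that.

What catches my eye is a reagent that can spoil its own product. That kind of loss sets in when the supply overshoots what the wanted reaction uses. With surplus 1,3-diaminopropane, many molecules attach by one end and probably curl into six-membered aminals, which survive stripping without crosslinking. The transition temperature then drops despite normal nitrogen content.

Your feed supplies almost no surplus, though. At 1.05, there is a partner for nearly every amine, and you are within the recommended 1.0–1.2. Keep the recipe, make the three batches independently on one day, and measure them together as planned.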